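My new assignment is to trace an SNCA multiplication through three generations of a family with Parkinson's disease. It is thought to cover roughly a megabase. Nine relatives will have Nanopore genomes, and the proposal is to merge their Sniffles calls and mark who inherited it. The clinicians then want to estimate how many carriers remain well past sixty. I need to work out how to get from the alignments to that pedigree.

A megabase gain at SNCA is just what Sniffles 2.2 leaves uncalled, so carriers would enter my pedigree as noncarriers. Rerunning with `--long-del-coverage 1.5 --long-dup-coverage 1.1` rescues a large deletion lost to the coverage filter, but these gains stay missing, even after NGMLR realignment. They do show in depth. I will plot the gene and its flanks for everyone, looking for about 1.5 times baseline for duplication or twice baseline for triplication. I am requesting optical genome mapping and will count unaffected carriers only once it and the depth plots settle each relative's status.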